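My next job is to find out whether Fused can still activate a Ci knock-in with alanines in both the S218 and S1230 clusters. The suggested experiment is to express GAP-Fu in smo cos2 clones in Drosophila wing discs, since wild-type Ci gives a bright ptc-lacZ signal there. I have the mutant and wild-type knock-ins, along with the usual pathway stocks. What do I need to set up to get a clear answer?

The suggested cross cannot settle this alone. Without Cos2, stimulation by GAP-Fu depends on these two clusters taken together, so my mutant could stay flat or fall while wild type rises. Yet at the normal anterior-posterior border, Fu activates even variants missing several sites. Cos2 may help Fu work with the remaining ones, though that is a guess.

First I will check my substitutions against S218, S286/T294, S1230 and S1382. These are point mutations, so I avoid the ambiguity of a deletion that also removes an inhibitory region. Each knock-in will be the only Ci source, and I will normalize ptc-lacZ to control borders from the same experiment.

Next I need three kinds of clone for both mutant and wild type. The smo clones expressing GAP-Fu matter most, because they keep Cos2. The smo cos2 clones expressing GAP-Fu give the sensitized reading. Plain cos2 clones give each allele its own baseline, without which I could mistake Fu-independent activity for a response or overlook a decrease. I will stain full-length Ci throughout to separate less activity from less protein.

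Then I will compare each allele's border in normal discs and in fu^(mH63) discs, which lack Fu kinase activity. A variant that barely responds in clones can reach about three-quarters of normal border activity through Fu. Borders can hide partial defects, so the clones stay in the plan.

If my conclusion comes to rest on a decrease, I will compare smo cos2 clones with and without GAP-Fu, confirming that wild type rises. If the mutant still falls, I will try kinase-dead Fu. A similar fall would implicate excess Fu protein, and no fall would implicate kinase activity.

If both alleles rise above their own cos2 baselines, I can use the sensitized assay. If only wild type rises, I will judge the mutant with Cos2 present and at the border.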